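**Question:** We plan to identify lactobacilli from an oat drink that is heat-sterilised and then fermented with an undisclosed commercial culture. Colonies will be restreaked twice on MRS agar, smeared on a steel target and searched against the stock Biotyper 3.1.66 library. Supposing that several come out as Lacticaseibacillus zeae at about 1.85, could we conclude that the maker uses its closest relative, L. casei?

**Best answer:** Mixed colonies are the usual worry with such scores, but two restreaks make them unlikely.

I'd question the step from a weak match to that name's nearest relative. A library ranks its stored examples by resemblance to your sample, and that order needn't follow the family tree. Where species give similar profiles, a poor spectrum or an unrepresented strain can probably tip the ranking toward the wrong one.

Your commercial strain may be missing from the library, and L. casei is only one of its possible identities. You could credit the maker with a species they never use.

For directly spotted supplement isolates on this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus, even though L. rhamnosus has thirteen reference spectra of its own. The evidence is from one laboratory, so for an oat drink treat it as a suspicion to test first. Run PCR with L. rhamnosus primers known to exclude L. zeae and L. casei, and confirm positives with an independent assay. Move on to L. casei and L. paracasei assays if amplifiable DNA tests negative.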